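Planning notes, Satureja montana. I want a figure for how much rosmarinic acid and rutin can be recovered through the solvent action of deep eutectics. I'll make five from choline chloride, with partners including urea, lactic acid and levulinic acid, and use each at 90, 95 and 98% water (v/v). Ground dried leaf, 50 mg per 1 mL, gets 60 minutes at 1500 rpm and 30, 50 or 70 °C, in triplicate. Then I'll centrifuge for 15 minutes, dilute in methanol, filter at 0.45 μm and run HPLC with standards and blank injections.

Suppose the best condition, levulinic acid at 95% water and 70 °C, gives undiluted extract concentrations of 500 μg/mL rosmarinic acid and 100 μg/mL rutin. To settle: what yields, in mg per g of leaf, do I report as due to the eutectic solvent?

We have 50 mg of leaf per mL, or 20 mL per gram, so 500 μg/mL gives 10 mg/g rosmarinic acid and 100 μg/mL gives 2 mg/g rutin.

Now we ask what did the extracting. A deep eutectic depends on a hydrogen-bonded network between its components, which is largely lost beyond roughly 50% water by weight. At 90–98%, we have separately hydrated choline, chloride and partner molecules. Our best condition is therefore hot, dilute aqueous levulinic acid with some salt.

Could that account for the whole yield? It readily could. Hot water extracts rosmarinic acid well, and 100 μg/mL rutin is around its solubility even in cool water. The solutes may help through acidity or modest cosolvent effects, but neither requires a eutectic, and blank injections cannot test this.

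We can report 10 and 2 mg/g as yields in 5% aqueous choline chloride–levulinic acid at 70 °C, but we can attribute none of it to eutectic solvent action. To measure what the additives contribute, we run water, pH-matched water and each component alone under the same conditions. To test the eutectic itself, we repeat at roughly 10–30% water alongside those controls.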